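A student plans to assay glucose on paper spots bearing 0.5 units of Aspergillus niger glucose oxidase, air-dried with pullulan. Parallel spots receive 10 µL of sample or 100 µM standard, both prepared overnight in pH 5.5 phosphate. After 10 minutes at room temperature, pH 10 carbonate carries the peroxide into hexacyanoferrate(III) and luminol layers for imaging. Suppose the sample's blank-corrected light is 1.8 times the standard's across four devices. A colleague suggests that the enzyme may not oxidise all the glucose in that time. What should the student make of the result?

The obvious reading is that the sample contains 1.8 × 100 = 180 µM glucose.

Incomplete oxidation would undo this if sample and standard were converted to different extents. However, both are far below the enzyme's Michaelis constant of roughly 30 mM, so the reaction is first order and the same fraction reacts in each. Half a unit in 10 µL gives a rate constant of very roughly 1 per minute, enough to consume nearly all the β-glucose within ten minutes. Activity lost on drying would affect both spots equally.

Some glucose probably will remain, because the α form must first mutarotate. Overnight preparation gives both solutions the same starting mixture, about 64% β, so this also cancels. Oxygen is adequate, starting at roughly 250 µM and being replenished from the air across the thin spot.

The colleague may thus be right that oxidation is incomplete, but peroxide remains proportional to starting glucose. The student should report about 180 µM, with the spread across the four devices.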